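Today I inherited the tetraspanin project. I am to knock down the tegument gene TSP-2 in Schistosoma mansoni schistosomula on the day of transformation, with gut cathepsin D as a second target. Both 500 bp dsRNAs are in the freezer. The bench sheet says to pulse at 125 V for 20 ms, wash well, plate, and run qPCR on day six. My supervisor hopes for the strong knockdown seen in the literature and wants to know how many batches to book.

Before counting batches, I need to work out when the dsRNA gets in. In larvae this young, most of the effect comes from prolonged contact, probably because they swallow medium almost from the start. Our sheet ends that contact within minutes. I would expect TSP-2 to halve and cathepsin D to drop by 15% at best, whereas a plain soak should cut both by over 75%. I must check whether the papers my supervisor remembers left the dsRNA in the well.

So I will skip the cuvette and keep about 400 worms in 1 ml at 30 µg/ml for all six days. I will use Basch Medium 169 with 5% serum, since RPMI would cost me most of the worms. Raising the dose offers little and risks toxicity, so 90 µg/ml is my ceiling.

Each gene gets a pilot. If we add targets from other tissues, I will expect only 40–75%. The evidence is thin and labs disagree, so before retiring the pulse I will check four arms: soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. Each needs its own irrelevant dsRNA control. The washed worms will tell me what the pulse does alone. I would retest for siRNA, older stages or another pulse setting.

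Now I can count. For 80% power at two-sided 5% significance, I need about 8(s/d)² + 2 independent batches. Here s is the pilot's standard deviation of paired ΔCt differences, and d = −log2(1 − k) for fractional knockdown k. Supposing s is 0.5, I need three or four batches at 75% knockdown, but nearly forty at 15%. Delivery clearly comes first.

Finally, my primers must lie outside the dsRNA, or template DNA that survives DNase could pass for transcript. I will also check untargeted transcripts and cathepsin D activity, because the microscope may show nothing.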